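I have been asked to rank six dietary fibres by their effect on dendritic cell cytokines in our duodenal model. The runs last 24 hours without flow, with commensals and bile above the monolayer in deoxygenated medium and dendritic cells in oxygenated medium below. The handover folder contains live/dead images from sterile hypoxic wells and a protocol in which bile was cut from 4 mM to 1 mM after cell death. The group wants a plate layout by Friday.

My ranking depends on a healthy fibre-free baseline, and this bile dose was chosen without bacteria. Bile can kill sterile hypoxic epithelium yet preserve it when commensals are present. At 1 mM they might overgrow, and I would be ranking fibres against cytokines from a broken barrier.

My first plate will therefore cross 0, 1, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, with and without our inoculum. Dendritic cells and hypoxia stay in place. Extra sterile wells in air at 0 and 4 mM will show oxygen's contribution.

I will read live/dead staining, Lucifer Yellow permeability, basal cytokines and strain abundance by viability qPCR. Combined wells pass if viability and leakage match untreated hypoxic wells within replicate scatter. Neither addition has to pass alone. The fibre screen gets the passing dose nearest 4 mM, provided the fibre degraders we need persist.

Support for this mutual protection is limited, so I will check it with each donor and our own consortium before using any fibre.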